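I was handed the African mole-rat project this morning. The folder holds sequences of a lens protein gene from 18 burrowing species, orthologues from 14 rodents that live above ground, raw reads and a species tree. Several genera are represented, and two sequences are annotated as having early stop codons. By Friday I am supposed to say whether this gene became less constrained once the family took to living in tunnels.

Ordinarily I would run RELAX with the whole family as test, but that makes every burrower share one K, and living in tunnels does not guarantee the same selection. In ω(test) = ω(reference)^K, with ω being dN/dS, one influential lineage could lift K significantly above 1. I would announce intensification and miss relatives whose K is below 1, meaning relaxed. Good convergence would not alert me.

So what do I need? I'll start by checking those stops against the reads, searching for frameshifts and splice mutations, and drawing them all on the tree. If they aren't shared, I may have independent losses. Those sequences stay in, with bad codons masked, provided they align. Otherwise the mutations will have to speak for them.

Next I'll choose groups from the deepest well-supported splits, today, before any output can influence me. I'd do this even without the stops, since relaxation can come before loss. I must avoid groups made of only a few short branches.

Then I'll do the family-wide run as a first look, followed by the runs I really care about, one per group with its internal branches. The above-ground rodents must be explicitly set as reference each time. The other mole-rats stay unlabelled, and I'll confirm that they haven't slipped into the reference by default. I'll apply a Holm correction.

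I want the K values side by side. Matching directions let me give one answer on Friday. Opposing directions mean an answer per group, plus another family run omitting whichever group seems responsible.

Afterwards I'll see whether branch-model dN/dS and my mutation map agree. Intensification where the stops sit would make me suspect the alignment or a remaining mixture. I'll also rerun with intact copies only, and put other lens genes through identical partitions.

In the write-up, I'll call nonsignificant groups inconclusive, and I won't equate a low K with a dead gene.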